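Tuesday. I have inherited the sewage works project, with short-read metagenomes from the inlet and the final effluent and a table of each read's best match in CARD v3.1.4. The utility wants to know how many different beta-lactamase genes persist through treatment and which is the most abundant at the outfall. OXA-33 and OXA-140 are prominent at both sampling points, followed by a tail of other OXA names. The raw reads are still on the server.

The natural first move is to count the effluent rows and sort them by abundance. But that assumes each row is a different gene. In this release, OXA-33 (768 bp) and OXA-140 (705 bp) are exact pieces of OXA-4 (831 bp). I could be counting one gene several times while splitting its abundance enough to cost it first place.

So the references come first. I'll align them against their whole families and fold each wholly contained entry into its longer allele, keeping every candidate if several contain it. That points to OXA-4, however few top hits it received. Calling it OXA-1 out of familiarity would ignore the evidence.

Next I'll rerun the search with ties retained to see what fraction is ambiguous. Then I'll assemble each sample, compare complete predicted genes with full-length references, and map reads back, checking distinguishing positions for minority alleles. Variants with supported differences stay separate.

Only then can I count and rank genes, using each read once: (gene reads / full gene length) / (16S reads / 16S length). My report will give the family, supported allele and merged labels.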